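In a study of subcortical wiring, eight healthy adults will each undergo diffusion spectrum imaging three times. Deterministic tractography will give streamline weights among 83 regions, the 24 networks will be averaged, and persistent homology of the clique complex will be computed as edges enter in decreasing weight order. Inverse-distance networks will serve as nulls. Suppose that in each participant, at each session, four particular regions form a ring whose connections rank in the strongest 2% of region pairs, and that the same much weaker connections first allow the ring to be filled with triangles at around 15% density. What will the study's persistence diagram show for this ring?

A ring becomes a one-dimensional homology class when its last edge enters, and it dies when triangles fill it. The question is whether any processing step moves those events.

Averaging could shorten the ring's life if different scans contributed different shortcuts. Here, however, the same strong edges and the same weak filling connections recur in all 24 networks. Ranks may shift somewhat, but erasing the feature would require closing a gap of roughly 440 edges among 3,403 region pairs, which is implausible with such consistency.

Tractography also does more than count connections, since it can systematically miss crossing fibres and make a real diagonal look weak. That limits anatomical interpretation, but it is already reflected in the stated weights. Clique construction adds no earlier filling, because a triangle appears only when all three of its edges exist, and the nulls are computed separately.

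The diagram should therefore show a long-lived point in dimension one, born at or before roughly 2% density and dying near 15%, well off the diagonal with a lifetime of roughly 13 percentage points or slightly more. Comparison with the inverse-distance networks will indicate whether that persistence exceeds what geometry alone produces.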